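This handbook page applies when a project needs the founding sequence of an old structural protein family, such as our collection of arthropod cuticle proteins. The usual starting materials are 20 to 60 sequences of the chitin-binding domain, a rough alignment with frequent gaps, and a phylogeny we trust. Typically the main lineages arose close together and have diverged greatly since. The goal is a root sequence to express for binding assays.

1. Estimate depth and gap frequency. Aligner choice matters most on star-like trees approaching one substitution per site from root to tip and 0.05 indels per substitution. At twice that depth, expect every aligner to fail.
2. Run MAFFT L-INS-i (`--localpair --maxiterate 1000`), because it usually outperforms phylogeny-aware aligners at the deepest nodes.
3. Do not give PAGAN or Clustal Omega our phylogeny for a root target. Although doing so seems natural and helps shallower nodes, it can make the root worse. If either is required, let it build its own guide tree.
4. Produce a comparison alignment in PRANK with our phylogeny, since PRANK improves with it throughout.
5. Reconstruct each untrimmed alignment by the marginal method with likelihood-based indels. Always use our phylogeny here, because this step models the actual descent.
6. Record disagreements and query unusually long ancestors. Underalignment appears less forgivable than overalignment, probably because split columns add false residues.
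7. Resolve close calls by simulating on our tree, as these rankings rest on simplified simulations. Score the root itself, because averages conceal its failures.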